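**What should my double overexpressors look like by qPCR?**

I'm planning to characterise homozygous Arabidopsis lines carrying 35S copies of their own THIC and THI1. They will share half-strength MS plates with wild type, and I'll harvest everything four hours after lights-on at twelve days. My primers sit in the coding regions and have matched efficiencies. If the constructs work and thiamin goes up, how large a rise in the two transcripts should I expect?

**Best answer**

Most people would worry about daily rhythms in expression, but your common harvest time takes care of that.

I'd look at how many things feed each reading. Whenever components moving in different directions are pooled, the net change understates the one you care about. Psychologists meet this when they switch a practised button sequence: people slow down and then adapt, so averaging the whole block probably understates the initial disruption.

Your primers pool transgenic RNA, which you've added, with native RNA, which can fall. The fold change will then undersell the constructs, and you might discard excellent plants.

So don't count on any rise. Lines with both transgenes can sit near wild type for both transcripts while free thiamin climbs more than tenfold. The apparent explanation is repression of the native copies. THIC has a riboswitch for that, but THI1 can drop too, and nobody knows how.

Add an assay for a transcribed stretch unique to each transgene. Check that wild type is negative, and calibrate to a weak, confirmed overexpressor. From the same plates, quantify free thiamin, thiamin monophosphate and thiamin pyrophosphate separately by LC–MS/MS, and judge the lines on those results.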